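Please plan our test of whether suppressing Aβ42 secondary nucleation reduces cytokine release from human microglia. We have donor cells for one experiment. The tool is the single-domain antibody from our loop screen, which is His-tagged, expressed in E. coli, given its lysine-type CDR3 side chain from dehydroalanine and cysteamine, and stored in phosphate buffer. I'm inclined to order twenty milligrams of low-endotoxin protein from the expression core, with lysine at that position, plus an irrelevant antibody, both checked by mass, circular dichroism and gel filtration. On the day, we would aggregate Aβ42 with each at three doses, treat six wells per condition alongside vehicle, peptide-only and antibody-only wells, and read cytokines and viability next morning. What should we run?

The protein I would order is not quite the one I screened. Cysteamine adds to dehydroalanine to give thialysine, which is a few tenths of an ångström longer than lysine, with a pKa about one unit lower. Both are at least 99% charged near pH 7.4, so those differences probably matter little. However, the addition can give both D and L residues, whereas the core will make only L. I expect activity to survive, but if it depended on the D form, I could receive an inactive protein that passes mass, circular dichroism and gel filtration.

Endotoxin worries me less. At 15 kDa, 1 µM antibody is 15 µg/mL, so a preparation at 0.1 EU/mg contributes only 0.0015 EU/mL, and the antibody-only wells cover any residual stimulation. Supply is ample too, since a hundred 200 µL wells at even 5 µM use just 1.5 mg.

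Timing is a closer call. Suppressing secondary nucleation generally delays aggregation without greatly reducing final fibril mass. Aβ42 at a few micromolar can finish within a few hours, so even a threefold delay could fit inside a day's preparation. If I collect late, I risk giving every well similar fibrils and spending the donor cells on a misleading negative. Overnight incubation could narrow the difference further, although dilution should slow the reaction.

I will order both proteins, but before committing the cells I will compare the lysine version with the screened antibody and the irrelevant control in unseeded and lightly seeded thioflavin T reactions, using the intended peptide batch and buffer. If it fails to reproduce the dose-dependent inhibition, I will make low-endotoxin thialysine material instead. Then I will run the planned wells, collecting all the dye-free aggregation mixtures when peptide alone reaches its half-time, where the difference in oligomers should be near its largest.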